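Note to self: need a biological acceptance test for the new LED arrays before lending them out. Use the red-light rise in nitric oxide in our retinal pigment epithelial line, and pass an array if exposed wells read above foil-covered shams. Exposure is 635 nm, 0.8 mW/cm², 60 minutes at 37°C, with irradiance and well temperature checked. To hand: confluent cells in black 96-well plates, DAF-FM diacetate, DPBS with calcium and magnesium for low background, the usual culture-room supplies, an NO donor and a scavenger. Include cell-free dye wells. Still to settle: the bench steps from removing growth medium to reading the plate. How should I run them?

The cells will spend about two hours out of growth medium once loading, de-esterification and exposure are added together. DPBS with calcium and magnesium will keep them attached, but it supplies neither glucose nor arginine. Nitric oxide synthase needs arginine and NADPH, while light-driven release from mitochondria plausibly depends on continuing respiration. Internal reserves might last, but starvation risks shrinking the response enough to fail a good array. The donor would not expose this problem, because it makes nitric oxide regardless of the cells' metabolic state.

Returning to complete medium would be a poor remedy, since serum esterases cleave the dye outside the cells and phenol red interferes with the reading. That points to adding a defined fuel to the DPBS, but which one? Keeping cells alive need not preserve their response to light, and the plan alone cannot tell you what will. Limited experimental evidence in this cell type favors pyruvate. At 8 mM it can support a rise of roughly 15%, whereas plain DPBS can give none and succinate can give a fall. Why they differ is unproven, and it is unknown whether glucose or arginine would serve.

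Make the assay buffer DPBS with 8 mM sodium pyruvate, and warm it. Remove the medium, rinse twice, and add 100 µL of buffer with 5 µM DAF-FM diacetate to each well. Add the donor and scavenger to their wells, then expose for 60 minutes at 37°C with the dye still present, beside the covered shams and cell-free wells. Read at once, at about 495 nm excitation and 515 nm emission, and compare blank-corrected signals.

Before rejecting any array, run one plate under a trusted source, with and without pyruvate and with shams for each, to confirm that your cells give the rise in this buffer.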